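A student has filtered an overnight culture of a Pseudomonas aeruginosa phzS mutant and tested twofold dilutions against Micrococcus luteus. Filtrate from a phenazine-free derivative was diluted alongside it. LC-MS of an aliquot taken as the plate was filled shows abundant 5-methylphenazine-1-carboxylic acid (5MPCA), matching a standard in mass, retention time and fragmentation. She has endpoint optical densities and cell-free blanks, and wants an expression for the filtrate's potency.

Begin with what enters a well. If the filtrate contains 5MPCA at concentration C and makes up a fraction f of the volume, the starting dose is fC.

Trouble arises when C is assumed from the genotype. Blocking PhzS need not leave its substrate in the medium, and an Escherichia coli producer may then be needed. Laboratories differ on this point, so each batch deserves a chemical check. Hers was checked at dosing and contains the compound, so the ordinary calculation applies.

Each optical density combines scattering by cells with absorbance by the medium. Subtracting the matching blank leaves growth, G(f) = OD(f) − blank(f).

Spent medium also supplies fewer nutrients and carries other secretions. If these scale growth similarly in both series, dividing by the equally diluted control cancels them. Fractional inhibition is therefore I(f) = 1 − G_test(f)/G_control(f).

She should plot I against log f and interpolate to I = 0.5, provided her dilutions bracket it. That fraction describes the potency of the phenazine mixture, including any precursor and spontaneous derivatives.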